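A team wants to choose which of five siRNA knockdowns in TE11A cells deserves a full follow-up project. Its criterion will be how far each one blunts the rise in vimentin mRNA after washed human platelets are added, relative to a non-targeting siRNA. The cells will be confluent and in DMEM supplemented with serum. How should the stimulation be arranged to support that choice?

Each induction value comes from dividing vimentin mRNA with platelets by its level without them. In TE11A cultures, 2 mM EGTA raises the numerator and leaves the denominator alone. It follows that unsupplemented DMEM yields a smaller control response against which to rank knockdowns. More chelator does not help, since beyond 3 mM induction is almost lost. An apparently unresponsive different line would warrant testing calcium-equimolar EGTA against none. For this screen, supply fresh medium and 2 mM EGTA throughout, add platelets directly afterward, and measure both terms at 18–20 hours.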